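Dear student,

An imaging researcher would naturally assume that if the same network layer best matches a brain region in two groups of listeners, the match is settled. Yet both groups were analysed with one metric. A method that reweights the network's features can pick a different layer from one that leaves them alone.

A membrane biochemist may feel equally safe when replicate tubes give the same fusion signal. Reverse which vesicles carry which probes, however, and the signal can shrink, possibly because proteins transfer dye without fusion. Both researchers have tested repeatability while leaving a consequential choice untouched. This brings me to your project.

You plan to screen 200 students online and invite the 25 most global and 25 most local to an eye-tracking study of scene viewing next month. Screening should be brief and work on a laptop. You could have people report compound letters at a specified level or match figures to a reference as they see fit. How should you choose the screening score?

It will be tempting to take the best split-half. But the halves resemble those listener groups and replicate tubes, and your untouched choice is the testing day. Its passing influences probably affect both halves, so your extreme groups could largely converge before eye tracking, hiding a real difference.

My two researchers cannot say which version is right. You can, because you need whichever score survives a delay. Directed letter bias is consistent within a session but retests at just 0.3-0.4. Matching preference retests around 0.7, and matching reaction time may do so too, on thinner evidence, despite a lower split-half.

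Use 32 free-choice trials for preference, interleaved with 32 single-match trials for median correct local-minus-global time. Before screening, pilot them twice across your month's gap and bootstrap participants. Even corrected, a split-half from so few trials is no reliable ceiling, so if retest reaches or passes a low one, add trials and keep the score.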